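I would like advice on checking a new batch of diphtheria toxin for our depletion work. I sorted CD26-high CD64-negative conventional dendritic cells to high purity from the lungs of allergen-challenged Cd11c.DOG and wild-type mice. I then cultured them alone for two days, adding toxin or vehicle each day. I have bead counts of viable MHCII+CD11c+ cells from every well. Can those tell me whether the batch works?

In an inflamed lung under repeated dosing, CD64+ inflammatory DCs can build up and hide conventional DC losses within that gate. Your wells contain only purified conventional DCs, with no blood supply to deliver replacements, so the total is a sound readout.

For each genotype, calculate killing as 1 − (mean viable count with toxin / mean viable count with vehicle). The vehicle wells account for spontaneous death in culture. An active batch should reduce the transgenic cells substantially and spare the wild-type cells. If neither falls, check the batch and its concentration.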